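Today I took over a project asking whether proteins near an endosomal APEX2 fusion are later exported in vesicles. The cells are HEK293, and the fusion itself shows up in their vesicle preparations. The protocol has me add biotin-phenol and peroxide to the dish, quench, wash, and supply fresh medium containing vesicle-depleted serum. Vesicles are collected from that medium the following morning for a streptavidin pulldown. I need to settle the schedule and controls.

Labelling on the dish is a concern when the targets are vesicles already dispersed in conditioned medium. Those can stay blank and should be pelleted before the reaction. Here, though, my vesicles are collected from fresh medium added after the pulse. The proteins acquire biotin inside cells and carry that covalent tag out with them, so I can follow the protocol as written.

I will give the monolayer 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, quench, and wash thoroughly before feeding. A parallel dish, lysed straight away, will confirm the initial labelling. Tomorrow I will isolate the vesicles, lyse them and capture the tagged proteins, with no further reaction.

A culture given no peroxide will go through the same collection to define background. I will also check viability and blot for Alix, CD81 and calnexin, since damaged cells could shed labelled debris. Enriched proteins will be candidates for having been near the fusion during the pulse and secreted afterwards.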